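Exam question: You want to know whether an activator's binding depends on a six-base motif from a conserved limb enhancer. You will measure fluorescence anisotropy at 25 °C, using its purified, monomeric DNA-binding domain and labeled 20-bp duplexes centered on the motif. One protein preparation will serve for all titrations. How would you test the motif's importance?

Model answer: Variation in active protein between batches is no concern, because only one is used. The task does involve altering a part to infer its role, which can mislead when the damage spreads through a larger assembly. In an enhancer reporter, several substitutions can abolish expression although deleting the region does not, possibly because a disrupted complex disables the remainder or because deletion also removes a repressor.

Both explanations need other proteins at other sites. This tube contains one protein and a short duplex, and binding is measured directly.

Ordinary substitution is therefore appropriate. Make two different replacements of the motif, keeping duplex length and flanks constant, and titrate them beside the wild type. Weaker affinity for both shows that binding depends on the motif.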